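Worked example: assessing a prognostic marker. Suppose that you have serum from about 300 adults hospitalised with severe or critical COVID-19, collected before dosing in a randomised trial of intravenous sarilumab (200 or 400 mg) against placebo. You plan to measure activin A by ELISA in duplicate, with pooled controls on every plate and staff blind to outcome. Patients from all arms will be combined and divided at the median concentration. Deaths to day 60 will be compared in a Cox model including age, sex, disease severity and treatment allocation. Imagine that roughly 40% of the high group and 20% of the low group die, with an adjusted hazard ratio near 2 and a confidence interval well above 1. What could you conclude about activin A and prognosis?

I start with what the ELISA sees, which is antibody binding to activin A in serum. Follistatin can mask some of it, depending on the kit, and heterophile antibodies can add false signal. To manufacture a twofold mortality difference, though, such interference would have to move many patients across the median and track death independently of severity. Sporadic errors are much likelier to weaken the association.

Could sarilumab distort things by changing activin A? The serum was drawn before dosing, so the drug cannot have affected the measurement. It might alter later survival, but allocation was random with respect to baseline concentration and is in the model. A different marker effect in treated patients would make the pooled estimate an average across arms, which I could check with an interaction term, but it would not invent an association.

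If activin A carried no prognostic information, I would expect about 45 deaths in each half and a hazard ratio near 1. Instead I have roughly 60 against 30. The marker could partly reflect illness that a coarse severity category misses, but that limits claims about mechanism and added value while leaving it prognostic.

I would conclude that above-median pretreatment activin A is associated with roughly twice the hazard of death through day 60 in this population, after adjustment for age, sex, recorded severity and treatment. That does not show that it causes death, predicts benefit from sarilumab or outperforms routine markers, and the cutoff would need independent validation before clinical use.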